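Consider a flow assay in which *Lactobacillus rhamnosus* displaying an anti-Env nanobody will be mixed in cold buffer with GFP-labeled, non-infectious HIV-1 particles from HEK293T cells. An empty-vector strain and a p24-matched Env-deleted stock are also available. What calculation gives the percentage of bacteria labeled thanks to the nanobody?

Env-bearing particles label display cells through capture, C, plus background, B. On empty-vector cells they give B alone. Env-deleted particles give about 3B on either strain, so subtracting them leaves C − 2B.

Adding 50 mM methyl-α-D-mannopyranoside during binding shrinks that 3B four- to sixfold, and my bet is that it ties up bacterial lectins. C and B hold steady, so the Env-deleted reading now falls below B and subtracting it overshoots C.

Run all four combinations with sugar, and calculate C as display minus empty-vector signal with Env-bearing particles.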